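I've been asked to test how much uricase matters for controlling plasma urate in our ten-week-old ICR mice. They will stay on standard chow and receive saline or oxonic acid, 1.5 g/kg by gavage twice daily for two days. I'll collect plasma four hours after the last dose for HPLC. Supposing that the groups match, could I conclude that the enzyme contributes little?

That inference treats a blocked process as an absent one. If a small remainder can do the job, even an essential component will seem optional. I remember this from sea urchins: stop β-catenin production shortly after fertilization, and the little already made still switches on skeleton genes, which then look independent of it.

My remainder would be uninhibited uricase. Inhibition appears incomplete on this schedule, and what survives probably handles the urate that a chow-fed mouse produces. I could dismiss the very enzyme holding the level down. One bleed could also miss an early peak.

So matching groups would mean only that I had detected no rise at four hours, which can happen with exactly this regimen, whatever injection studies suggest. Findings vary by laboratory, though, and a week of oral inhibitor alone at 250 mg/kg daily can raise urate in Kunming mice, along with kidney injury. I need to check ours.

I'll pilot saline, inhibitor, the precursor inosine at 1.5 g/kg per dose, and both together, expecting only around 120 µM from the pair. I'll sample at one, two, four and eight hours before fixing the design.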